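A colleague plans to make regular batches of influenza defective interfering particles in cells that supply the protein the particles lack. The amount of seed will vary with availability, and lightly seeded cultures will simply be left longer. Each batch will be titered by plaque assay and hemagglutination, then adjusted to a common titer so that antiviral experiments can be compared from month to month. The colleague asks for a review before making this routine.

A common titer does not ensure common potency. For DI244 in PB2-supplying MDCK cells, very light seeding preserves both titers but sharply reduces interfering RNA and weakens suppression more than tenfold. Other systems should not be presumed safe from this. Default to 0.01 plaque-forming units per cell, comparing tenfold steps from 0.1 to 0.0001 for a new system. Test batches against medium on non-complementing cells, at 125 μL per million cells, with a low standard virus challenge of 0.01. Keep those giving the lowest 24-hour plaque yields on non-complementing cells.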